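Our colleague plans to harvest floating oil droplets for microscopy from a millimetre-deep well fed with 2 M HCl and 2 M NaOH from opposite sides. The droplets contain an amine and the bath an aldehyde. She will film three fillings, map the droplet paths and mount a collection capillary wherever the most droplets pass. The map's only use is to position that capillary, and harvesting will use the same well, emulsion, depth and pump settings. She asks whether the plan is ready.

A droplet map shows the combined result of everything moving the droplets, without saying which cause supplied which part. That becomes a problem when someone uses it to claim that a reaction drives the motion. In an amine-aldehyde emulsion under opposed 2 M acid and base feeds, paired vortices can turn even with a precursor missing, while clustering requires the surfactant the two precursors make. Anyone assigning those behaviours to the chemistry should leave out each precursor in turn and assess circulation and clustering separately.

Her map, however, only positions a capillary, and she will harvest under the conditions she filmed. The combined motion is exactly what she needs to know. A busy spot delivers droplets whatever pushes them there, and runs lacking a precursor would describe mixtures she never intends to harvest. She can proceed as follows.

1. Fill the well to the working depth, and start the feeds and outlet at the harvesting rates. Mark the inlet positions so that the tubing goes back in the same places.

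2. Film from above with a scale in view, covering the period after start-up in which she expects to collect.

3. Track the droplets and divide the image into squares about as wide as the capillary's reach. Count the droplets entering each square per minute, counting each droplet once per square.

4. Repeat for the other two fillings, and choose an accessible square that is busy in all three. This keeps one chance gathering from deciding the position.

5. Mount the capillary there and draw a small first sample, gently enough to leave the paths largely undisturbed. Adjust the tip height if it takes in mostly bath liquid.

The plan is approved as written. She should make the map with the complete mixture and collect from the most consistently busy square.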